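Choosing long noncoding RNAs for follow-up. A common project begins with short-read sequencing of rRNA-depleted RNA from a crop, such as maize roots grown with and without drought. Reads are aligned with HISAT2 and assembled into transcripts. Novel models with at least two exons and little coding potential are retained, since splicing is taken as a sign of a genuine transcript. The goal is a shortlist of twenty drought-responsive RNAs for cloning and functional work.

The shortlist is only as sound as its introns. Where transposons are transcribed, an aligner can divide an unspliced read between two similar neighboring copies, and the assembler then builds a false multi-exon model. Such junctions may be canonical and reproducible. If drought increases transposon RNA, they will also appear drought-responsive.

The remedy belongs between alignment and assembly. Run EASTR on every sample and on the guide annotation, which can itself hold suspect introns. The program compares 100-base windows around the paired splice sites, and judges similar pairs by genomic copy number and by whether the joined exonic sequence maps without a gap. Discard alignments supporting flagged junctions, then assemble, quantify and rank. Overlap with a transposon is not by itself grounds for rejection.

In plants, expect to lose a few percent of unannotated introns and almost no reference transcripts. Compare flagged fractions between treatments, and inspect losses in tandem gene families. The screen has had little experimental validation, so confirm the splicing of shortlisted RNAs before beginning functional work.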